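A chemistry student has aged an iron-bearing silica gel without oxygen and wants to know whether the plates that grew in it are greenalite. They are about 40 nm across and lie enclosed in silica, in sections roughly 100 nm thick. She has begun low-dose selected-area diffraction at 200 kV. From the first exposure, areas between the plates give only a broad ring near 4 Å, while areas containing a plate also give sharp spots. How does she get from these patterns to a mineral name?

Start with what an electron meets on its way through the section. Each crystal can deflect it by one of that crystal's reciprocal lattice vectors, g, producing a spot that corresponds to a spacing d = 1/|g|. Two stacked crystals can deflect it in succession. A plate buried in quartz therefore gives spots at g(plate), at g(quartz) and at g(plate) ± g(quartz), and deleting the second set leaves the third. In that case, one irradiates at 200–300 kV until the quartz, which amorphizes faster than greenalite, stops giving spots.

Here, however, the silica gave only a broad ring from the outset. It is already amorphous and has no reciprocal lattice to add to the plate's. The pattern reduces to the plate's reflections on a smooth background. Deliberate irradiation would only risk damage, so she should continue with ordinary low-dose indexing.

1. Calibrate the camera length against a standard such as gold, under the same lens settings.
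2. Select an isolated plate and tilt it edge-on, keeping the beam spread and blanking it when idle.
3. Set the camera length and beamstop to resolve spots 0.43 nm⁻¹ apart, which is the reciprocal of 23 Å.
4. Record the pattern, convert each spot's distance from the center to d, and measure the angles between rows.
5. Look for the 7.2 Å basal reflection, at 1.39 nm⁻¹, together with the roughly 23 Å superlattice. Related layer silicates share that basal spacing, so try other edge-on plates if it appears alone.
6. Take a second exposure to check stability. New reflections at 2.97 and 2.53 Å would suggest decomposition to magnetite.
7. Repeat on several plates and check composition by X-ray spectroscopy. Trust silicon ratios only where a plate spans a thin part of the section, because the gel contributes silicon too.

Both periodicities, with consistent angles and composition, identify greenalite.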